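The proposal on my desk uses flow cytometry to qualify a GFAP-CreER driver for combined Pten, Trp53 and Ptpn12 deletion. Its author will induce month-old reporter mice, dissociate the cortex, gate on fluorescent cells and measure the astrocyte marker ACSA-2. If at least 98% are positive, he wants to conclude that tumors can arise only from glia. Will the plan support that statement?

It will not. High purity in cortex leaves both rare cells and other organs unaccounted for. One GFAP-CreER line recombines in scarce skin endothelial cells, enough for angiosarcoma in nearly all triple mutants, although Pten/Trp53 mutants have no vascular skin lesions.

He should add skin sections from several induced reporters, with uninduced and Cre-negative controls, stain for CD31, and search the vessels themselves for fluorescence. Confocal stacks will separate endothelium from its neighbors. Any confirmed labeling marks a possible tumor source, with the outcome depending on the genes removed. I recommend requiring this search before approving the cross.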